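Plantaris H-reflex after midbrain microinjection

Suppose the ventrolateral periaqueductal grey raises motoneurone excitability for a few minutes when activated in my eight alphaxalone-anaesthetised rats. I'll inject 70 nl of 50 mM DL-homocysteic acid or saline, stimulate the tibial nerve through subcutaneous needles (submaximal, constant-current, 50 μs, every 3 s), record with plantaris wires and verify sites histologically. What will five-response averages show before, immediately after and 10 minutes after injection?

Your comparison assumes that each pulse recruits the same tibial axons before and after injection. With submaximal stimulation through subcutaneous needles, a small displacement could change the reflex without any spinal change. Saline accounts for handling, injected volume and drift, but it would not cancel a leg movement or blood flow change caused by activating the periaqueductal grey itself.

To mislead you, though, that change would have to appear with the injection, favour the same direction across rats and reverse within ten minutes. Constant-current stimulation compensates for modest impedance changes, the animals are anaesthetised, and you are injecting far from the leg. A shifted needle would more likely give a lasting step in either direction. You also have a check in every sweep, because the direct M-wave reflects stimulation and recording conditions without passing through the cord. Keep a small M-wave visible and confirm that it stays steady.

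Stimulating every 3 s leaves some post-activation depression of the reflex. The rate is identical in every period, however, so once the first few responses have passed, this mainly lowers the baseline. It is unlikely to conceal facilitation, and a submaximal reflex has room to grow. Five responses span only about 15 s, comfortably within an effect lasting minutes.

You should therefore see a stable early M-wave and later H-reflex before injection, a larger H-reflex with an essentially unchanged M-wave immediately after DL-homocysteic acid, and a reflex at or near baseline at ten minutes. Saline should change neither wave appreciably, and injections that histology places well outside the ventrolateral column should give weaker or different effects. The size of the increase will vary between rats, but that reversible pattern is what raised motoneurone excitability predicts.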